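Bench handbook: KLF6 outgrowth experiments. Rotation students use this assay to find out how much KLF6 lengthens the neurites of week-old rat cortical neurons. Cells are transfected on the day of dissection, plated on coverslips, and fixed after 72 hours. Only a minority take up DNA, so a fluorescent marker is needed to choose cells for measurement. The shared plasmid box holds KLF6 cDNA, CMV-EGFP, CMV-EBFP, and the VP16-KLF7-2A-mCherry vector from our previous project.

The KLF7 vector contains a 2A linkage, which suits VP16-KLF7 but can strip KLF6 of most of its effect.

1. Clone KLF6 untagged under CMV, keeping its stop codon, so that nothing is appended.
2. Combine 4 µg with 1 µg of CMV-EGFP, scaling as needed, so that nearly all green cells receive KLF6.
3. Prepare CMV-EBFP controls identically to equalize the DNA load.
4. Stain for KLF6, since green fluorescence alone cannot prove co-expression.
5. Benchmark any linked version against this mixture, because the size of the loss is poorly established.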